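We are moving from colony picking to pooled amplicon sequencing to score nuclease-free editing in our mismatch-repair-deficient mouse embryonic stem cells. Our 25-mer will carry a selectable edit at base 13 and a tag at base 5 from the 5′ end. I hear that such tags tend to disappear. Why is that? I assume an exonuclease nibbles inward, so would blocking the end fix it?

The tag is usually lost, but through an internal cut on its 3′ side, so blocking the end won't save it. That much is clear, although I couldn't name the enzyme for you. Put phosphorothioates at linkages 5–6, 6–7 and 7–8, and a locked nucleic acid at base 13. The linkages can lift retention from roughly 10% to 90%. Your locus might respond differently, so compare oligos with and without them, counting colonies before pooling and scoring tags among edited reads. Adopt protection if it clearly improves retention with adequate yield.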